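**Measure uncleared lysate before comparing protein levels**

In detergent-free homogenates of mixed-stage *C. elegans*, even a ten-minute clearing spin at 1,000 rpm pellets a large, genotype-dependent share of the membrane-associated actin regulator WVE-1. Homogenates of *unc-40* null mutants can lose more than half to the pellet, over twice the wild-type share, though the exact shares may vary between preparations. With equal totals, a western blot of the supernatant would then show a false loss of about half. Yet uncleared *unc-40* adults contain slightly more WVE-1 than wild type.

The extra protein may have moved onto plasma membrane or large organelles. It could instead be trapped in unbroken tissue or embryos, since mutants can differ in breakage and stage composition. Either way, discarding the pellet distorts the comparison.

A shift does not exclude a true loss: *ced-10(n1993)* mutants both pellet more WVE-1 and contain less overall. The effect is not established for other proteins, organisms or detergent-containing lysates, but keeping the pellet is cheap, so do it there too.

Cleared lysate still gives the right ratio when you have measured the pelleted share as negligible or equal across conditions at your own spin settings. In *sax-3* and *vab-1* null mutants, for example, WVE-1 pellets at 1,000 rpm much as it does in wild type, but less of it pellets in high-speed spins. Samples boiled whole in SDS and loaded without a spin need no pellet check.

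To find out what your spin removes:

1. Homogenize each genotype, save some input, and spin the rest as usual.
2. Resuspend each pellet to the volume of its supernatant.
3. Blot equal volumes for your protein and a soluble control. Pellet (P) plus supernatant (S) should match the equivalent input.
4. Calculate the pelleted share, p = P/(P + S). For the same material, the mutant-to-control ratios obey: supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control).

If the soluble control also shifts, or a fresh preparation disagrees, suspect uneven breakage and first try matching stages and homogenizing more thoroughly.

One way to measure the total is to boil 100 adults in 40 µl of RIPA buffer with 2% SDS plus 20 µl of 5× Laemmli buffer, then load 15 µl without clearing. Treat any clearing spin as a fractionation, and measure uncleared lysate and the volume-matched pellet before concluding that abundance has changed.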